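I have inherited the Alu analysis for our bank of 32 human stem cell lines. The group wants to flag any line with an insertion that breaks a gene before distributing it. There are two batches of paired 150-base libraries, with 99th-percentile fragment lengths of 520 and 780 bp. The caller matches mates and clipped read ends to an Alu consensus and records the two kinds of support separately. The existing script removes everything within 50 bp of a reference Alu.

I should replace that single filter with a 7SL mask for all calls and a wide Alu mask for pair-only calls.

For the first, I will take RepeatMasker's 7SLRNA entries plus 200 bp either way. Alu arose from 7SL, so those reads can fool the caller, yet their srpRNA label means the script never sees them. Even one such call could get a good line withdrawn.

For the second, I will extend reference Alus by 520 or 780 bp per side, according to batch. Oddly sized fragments landing in an old Alu can produce calls well past 50 bp. I also want two fragments on each flank. Unrelated repeats can stay unmasked.

Long, uniquely anchored split reads would not need the wide mask, since fragment size plays no part in placing them. Mine are fairly short, so I will PCR some split-read calls next to reference Alus and retain a narrow pad if they fail.

Neither width is firmly established. I will plot density against distance to both annotation types, by support, and track known insertions lost. Every apparent gene break gets its own PCR.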